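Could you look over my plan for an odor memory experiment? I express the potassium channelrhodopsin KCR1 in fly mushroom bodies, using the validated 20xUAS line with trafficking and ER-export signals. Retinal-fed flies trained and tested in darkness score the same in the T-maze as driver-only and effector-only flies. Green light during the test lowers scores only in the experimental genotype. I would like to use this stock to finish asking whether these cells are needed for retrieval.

Keep your stock and finish the experiment. Strong expression of an inhibitory opsin with these signals sometimes disturbs behavior before any light is given. That is why the anion channel Aion, when it carries them, is best started at 5xUAS. The warning sign is an unlit group that differs from its genetic controls. Your unlit flies remember normally, and the validated 20xUAS lines are the right starting point for KCR1. Rebuilding at 5xUAS would trade a working line for an untested one.

1. Train all three genotypes in darkness after identical retinal feeding.
2. Divide each genotype into lit and unlit groups for testing, and interleave them across days.
3. Calculate the lit-minus-unlit difference in memory score for each genotype, then compare the experimental difference with those of the controls.
4. Check odor avoidance in untrained flies under green light, so that trouble smelling or walking is not mistaken for failed retrieval.

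If those responses are intact, read the drop as impaired retrieval during silencing. KCR1 sometimes silences incompletely, so any remaining memory need not come from other neurons.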